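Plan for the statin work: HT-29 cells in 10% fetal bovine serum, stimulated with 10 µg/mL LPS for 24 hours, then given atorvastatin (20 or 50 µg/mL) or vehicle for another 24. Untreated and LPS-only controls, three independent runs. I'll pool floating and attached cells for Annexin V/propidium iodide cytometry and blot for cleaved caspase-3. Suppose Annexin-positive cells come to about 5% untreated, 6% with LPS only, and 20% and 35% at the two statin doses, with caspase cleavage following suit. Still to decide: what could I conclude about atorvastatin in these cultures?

Let's ask what separates the statin wells from their comparator. Both have seen LPS, so could that be doing the killing? It would have to account for rises of 14 and 29 percentage points, yet LPS alone adds only about one. With matched timing and solvent, direct LPS toxicity cannot explain this. Pooling floating and attached cells also keeps us from selectively discarding the dead ones.

Would the LPS contribution cancel completely, though? It could sensitise cells without killing them. Without a statin-only arm we cannot measure that interaction, but it would not alter the finding that adding atorvastatin increases death in these cultures.

We can therefore conclude that atorvastatin induces dose-dependent apoptosis in LPS-pretreated HT-29 cells, raising Annexin positivity from 6% to 20% and 35%. Caspase-3 cleavage supports that reading, and we should report propidium iodide-negative and double-positive cells separately. The doses are roughly 36 and 90 µM, far above the nanomolar plasma levels in patients, so the conclusion applies to these culture conditions. We would need statin-only wells to claim that LPS matters, and mevalonate rescue to attribute the effect to HMG-CoA reductase inhibition.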